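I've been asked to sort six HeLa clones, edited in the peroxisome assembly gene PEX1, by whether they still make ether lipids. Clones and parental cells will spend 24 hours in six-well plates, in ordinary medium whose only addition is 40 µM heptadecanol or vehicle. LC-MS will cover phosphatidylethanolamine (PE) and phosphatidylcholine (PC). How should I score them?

One total would merge two classes, which misleads when they behave differently. In mouse cortex, some neurons add their responses to touch and light stimulation while others fall short, for unknown reasons, and an average describes neither group.

These lipids can diverge too. Given palmitate, cells lacking peroxisomal beta-oxidation recover ether PE labeling while ether PC stays low. But that split comes with extra fatty acid, and my medium gets none. Under my conditions both classes report a synthesis defect, and losing PEX1 should nearly abolish both.

So I'll normalize to class standards and protein, subtract the vehicle background, sum the labeled ether lipids, and compare each clone with the parent.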